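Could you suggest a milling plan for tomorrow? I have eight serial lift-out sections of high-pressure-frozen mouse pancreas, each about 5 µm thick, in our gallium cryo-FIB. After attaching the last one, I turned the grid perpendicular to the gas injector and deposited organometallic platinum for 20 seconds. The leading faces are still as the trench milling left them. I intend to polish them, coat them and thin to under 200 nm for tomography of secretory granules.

Go ahead with that order. Polishing and then coating falls short when the sections have bare tops, as they do straight after slicing. The beam enters through the top and probably carries its irregularities down the face as grooves, which the coating inherits. Your deposition came after the last section was attached, with the tops facing the injector, so that surface is already protected. You need no extra step.

1. Confirm that every section is firmly attached.
2. Set the grid perpendicular to the ion beam. Polish each leading face with a cleaning cross-section at 30 kV and 1 nA, using a depth setting of about 4 µm.
3. Look at the faces to confirm that they are smooth and that platinum remains on top.
4. Go back to a milling angle of about 10° and deposit organometallic platinum on the faces for about 60 seconds.
5. Mill to 2 µm at 1 nA, to 1.4 µm at 0.5 nA, to 800 nm at 0.3 nA and to 500 nm at 0.1 nA.
6. Finish at 50 pA to 150–200 nm, with 0.4–0.8° of overtilt so that the rear thins evenly.

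These are starting values. Support for this sequence is qualitative, and laboratories have had mixed results, so take one section all the way through before committing the other seven. Injectors deposit at different rates, and you should lengthen the face coating if no platinum remains at the front after thinning.

In the cryo-TEM, look for an unbroken platinum band with few streaks behind it. If streaks begin at gaps in the band, revisit the polishing and coating. Assess the ice separately, because good milling cannot repair poor vitrification.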